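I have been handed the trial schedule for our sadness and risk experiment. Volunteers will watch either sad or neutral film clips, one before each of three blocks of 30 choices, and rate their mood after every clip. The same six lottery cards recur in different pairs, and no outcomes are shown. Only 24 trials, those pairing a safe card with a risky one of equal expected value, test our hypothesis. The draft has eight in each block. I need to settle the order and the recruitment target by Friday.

Eight per block assumes that each new clip restores the effect on choices. But clips can keep moving ratings while their influence on choices shrinks sharply. I will put all 24 critical trials in block one, with six necessary fillers, and move everything else later, accepting that those secondary trials may understate mood effects.

What would the draft cost? If each block retains a fraction λ of the previous block's effect, equal thirds preserve R = (1 + λ + λ²)/3. Trying λ = 0.45 gives 0.55, and λ = 0.7 gives 0.73. Sample size scales roughly as 1/R², so I would need two to three times as many volunteers for the same 24 trials.

I will base recruitment on the first-block group contrast and preregister it as the primary test.

These retention values are only planning guides, since the evidence is thin and the cause unknown. In our pilot, I will counterbalance critical pairs across blocks and plot the group difference in choices by block and by position within blocks. A stable difference would justify spreading them out. Stable mood ratings would not.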